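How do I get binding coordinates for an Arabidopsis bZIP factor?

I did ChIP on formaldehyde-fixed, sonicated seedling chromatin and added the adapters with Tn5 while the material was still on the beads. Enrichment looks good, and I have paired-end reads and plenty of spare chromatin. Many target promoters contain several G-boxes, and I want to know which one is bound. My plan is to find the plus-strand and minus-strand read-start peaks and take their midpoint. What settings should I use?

I would repeat the ChIP from your spare chromatin and attach the adapters by ligation. Your midpoint works when reads start at sonication breaks flanking the crosslink. On-bead tagmentation can scatter both strands' starts to either side, probably because Tn5 holds cut pieces together through the washes. It also tends to favor longer inserts. Extra enzyme helps little, and the 9 bp duplication correction cannot unmix strands.

Shear short, elute, reverse the crosslinks and purify. Then end-repair, A-tail, ligate with T4 DNA ligase and PCR-index, keeping short inserts when you remove dimers. Your estimate is then (forward mode + reverse mode)/2. Use errors at isolated G-boxes and replicate agreement to decide which neighbors are too close to distinguish.

Few factors have been examined, so check your own data. Around strong, isolated motifs, subtract background and calculate (forward ends left + reverse ends right)/(all ends in the window). Near 1 is clean, and 0.5 is fully mixed. If your current libraries are mixed, use fragment-coverage summits for now and measure their error.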